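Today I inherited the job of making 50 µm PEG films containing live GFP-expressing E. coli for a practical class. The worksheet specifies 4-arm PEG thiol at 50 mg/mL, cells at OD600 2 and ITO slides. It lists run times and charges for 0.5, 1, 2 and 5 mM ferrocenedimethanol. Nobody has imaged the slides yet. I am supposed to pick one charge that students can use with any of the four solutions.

One charge cannot cover these solutions. Net crosslinking depends roughly on oxidant supply minus competing consumption, and the bacteria probably consume enough to cancel most of the supply below about 2 mM. Students could reach my target and rinse off nearly everything. Even 2 mM is marginal.

I will fix the concentration first, at 5 mM, and deposit at +0.8 V for 30, 45 and 60 s. With 0.1% of the PEG fluorescently labeled, I can measure the rinsed films and choose the setting nearest 50 µm, for that concentration only.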